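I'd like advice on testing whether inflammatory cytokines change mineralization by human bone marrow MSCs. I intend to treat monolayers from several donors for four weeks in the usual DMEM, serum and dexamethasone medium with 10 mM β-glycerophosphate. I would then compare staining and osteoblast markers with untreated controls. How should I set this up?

The natural first move is to keep that medium and quantify the stain. However, its free phosphate falls at every change and recovers at a pace set by donor and differentiation stage. Any cytokine that alters differentiation can therefore alter the dose, and markers move with dose.

Give all groups 3 mM sodium phosphate instead, mixing mono- and dibasic solutions to pH 7.4. Keep induced wells without added phosphate for RNA.

Not every lab sees the same behavior, so first compare this with no supplement and with 3 and 10 mM β-glycerophosphate, using at least two donors plus cell-free wells. Follow medium phosphate across feeds. At day 28, fix and wash layers in Tris-buffered solutions, extract for 48 hours in 1 M HCl at 37 °C, and measure calcium and phosphate colorimetrically.

If the molar Ca/P is far under 1.63, precipitation is the likely reason, however good the staining, so use X-ray diffraction to identify the phase. If sodium phosphate gives that result or deposits without cells, try less. If it gives no mineral, try slightly more. If phosphate is stable and the ratio is near 1.63, start the cytokine experiment at 3 mM.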